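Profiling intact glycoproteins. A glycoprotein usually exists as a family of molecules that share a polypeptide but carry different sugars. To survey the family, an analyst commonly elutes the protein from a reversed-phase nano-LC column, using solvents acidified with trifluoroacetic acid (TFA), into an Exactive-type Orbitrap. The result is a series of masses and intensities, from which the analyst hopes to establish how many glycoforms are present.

Some of those masses are merely TFA adducts, heavier than their parents by multiples of 113.993 Da. Although noncovalent, they may withstand the strongest in-source collision-induced dissociation. The analyst should instead apply minimum-energy All Ion Fragmentation (10 eV), since activation in the collision cell can lower them by about an order of magnitude. Where some chromatographic resolution can be sacrificed, also substituting 0.05% difluoroacetic acid nearly abolishes them. Substitution must be complete, because residual TFA still binds. How widely this holds is uncertain, so paired runs should confirm that adducts decline while sialic acids remain attached.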